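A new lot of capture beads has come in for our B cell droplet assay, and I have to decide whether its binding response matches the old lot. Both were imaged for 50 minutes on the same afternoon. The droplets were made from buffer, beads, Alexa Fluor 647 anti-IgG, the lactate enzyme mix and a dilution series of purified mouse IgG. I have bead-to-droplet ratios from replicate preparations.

This dye and mix cause trouble when live B cells share the droplet, because some cells then destroy the fluorescence and their IgG becomes unreadable. These droplets contain purified antibody and no cells, so that cause is absent and the ratios can be read normally. I will plot ratio against IgG concentration for each lot, fit both curves over the working range, and compare blanks, sensitivity and replicate scatter. If the differences fall within our usual acceptance limits, I will record the new beads as matching the old.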